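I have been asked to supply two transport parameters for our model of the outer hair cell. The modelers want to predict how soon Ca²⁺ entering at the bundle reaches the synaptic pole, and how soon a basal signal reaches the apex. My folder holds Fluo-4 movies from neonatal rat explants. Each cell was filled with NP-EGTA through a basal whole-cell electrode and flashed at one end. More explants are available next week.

Both predicted delays depend on the speeds I hand over, so I need speeds that belong to an undisturbed cell. These movies cannot guarantee that. NP-EGTA is a chelator, and the electrode kept delivering it while native buffers washed out. That probably made a sink at the base. Spread can be two or three times slower under those conditions, especially toward the electrode, and our model would turn the artifact into a preferred direction. Known concentrations are not worth that error.

I will measure again in intact, unpatched cells:

1. I will make 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM.
2. Just before loading, I will dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. After 40 minutes at 37°C and three L-15 rinses, I will image immediately at room temperature, confocally if neighbors add background.
4. I will flash the apex or base with a UV spot about 5 µm wide, starting near 5 ms and lengthening only until the far end responds.
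5. For each pixel I will compute (F − F₀)/F₀, using its preflash mean as F₀, and map this over axial position and time. The slope of distance against half-rise time gives my speed.

Since internal concentrations will be unknown, I must compare directions within batches and at similar amplitudes. Plateaus that lengthen with response size would suggest dye saturation and call for weaker flashes. A delayed peak away from the spot would suggest store release, which the modelers would need to know about.

I will also tell them that esters add some buffering, that the sink is an inference, and that a small real asymmetry is possible. They should use separate directional parameters only if the intact cells support them.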